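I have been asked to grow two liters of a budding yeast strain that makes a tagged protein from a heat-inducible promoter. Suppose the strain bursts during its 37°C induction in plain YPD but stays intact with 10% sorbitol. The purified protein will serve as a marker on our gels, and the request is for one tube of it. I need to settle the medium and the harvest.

Sorbitol rescue makes me pause, because I know how it can be overread. Diploid S288c without RGC1 and RGC2 is rescued in the same way, and it is also sensitive to caspofungin and has active Mpk1. Retained glycerol causes those traits. If I were assigning a gene to wall biogenesis, I would need glycerol and Zymolyase measurements first, followed by deletion of GPD1 and GPD2 if glycerol were high.

But what I owe is a tube of marker protein. Nobody will infer a gene's function from my choice of medium. Whether these cells have a faulty wall or too much glycerol, sorbitol keeps them whole, and I would grow them identically. The extra assays could not change any step, so my procedure is the ordinary one.

1. I will make YPD with 10% sorbitol by weight per volume. That is 100 g per liter, or 200 g for the batch, dissolved before I bring the medium to its final volume.

2. I will grow the starter at 30°C in that medium, so the cells meet no osmotic change when I scale up.

3. I will inoculate the main flasks, grow them to mid-log phase, and shift them to 37°C for the normal induction period.

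4. I will look at a drop under the microscope before harvesting, since burst cells would lose product to the medium.

5. I will pellet the cells cold and keep 10% sorbitol in the wash buffer, so they stay supported until I want them open.

6. I will break them with glass beads in the presence of protease inhibitors, purify the protein through its tag, and check the band on a gel.

The batch record will say that sorbitol was included to prevent lysis during induction. I will weigh it out and start the culture today.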